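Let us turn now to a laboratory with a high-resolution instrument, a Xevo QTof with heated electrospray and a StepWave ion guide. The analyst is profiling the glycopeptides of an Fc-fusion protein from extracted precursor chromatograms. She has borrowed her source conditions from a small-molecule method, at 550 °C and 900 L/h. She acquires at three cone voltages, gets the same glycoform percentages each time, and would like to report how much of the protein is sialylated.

A glycopeptide that loses sialic acid in the source keeps its parent's retention time, because the chromatography is already over. That lets you see the damage. Resolve the native smaller form, and then, at the parent's retention time, integrate the parent, P, and the form with one sialic acid fewer, D. Your readout is F = D/(D + P).

Why weren't her three cone voltages enough? If the molecules break during spraying and drying, all three runs suffer equally. They agree, and they all understate sialylation.

So she should vary desolvation temperature, desolvation gas and capillary voltage together, running every high and low combination plus repeated center points. Expect heat and gas to matter most. She models both F and parent signal, and picks conditions where F is lowest with enough signal left. Then she corrects the remaining response differences against released-glycan HILIC with fluorescence detection.

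The evidence for this behavior comes from one triple quadrupole model and one peptide backbone. Her source is built similarly, but she must measure F herself, and screen cone and offset against it too.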